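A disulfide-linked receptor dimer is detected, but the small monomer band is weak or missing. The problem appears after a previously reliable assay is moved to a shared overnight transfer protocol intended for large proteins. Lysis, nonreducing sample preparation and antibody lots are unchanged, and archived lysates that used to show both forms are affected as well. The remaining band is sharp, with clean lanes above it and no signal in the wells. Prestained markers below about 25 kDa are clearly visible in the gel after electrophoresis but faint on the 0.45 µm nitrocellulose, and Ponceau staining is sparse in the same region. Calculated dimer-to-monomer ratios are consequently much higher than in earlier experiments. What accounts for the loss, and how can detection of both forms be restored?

The monomer is most likely passing through the membrane during the overnight transfer. Small proteins leave the gel early and are poorly retained by 0.45 µm nitrocellulose, particularly in buffers for large proteins, which often contain SDS and little methanol. The loss of small markers and Ponceau signal points to transfer, and better retention of the dimer inflates the ratio.

1. Return to the previous transfer protocol, ideally with 0.2 µm nitrocellulose or PVDF. A reasonable starting point is a cooled wet transfer at 100 V for 45 to 60 minutes in 25 mM Tris, 192 mM glycine and 20% methanol, without SDS. Prewet PVDF in methanol.

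2. Confirm the cause by transferring an archived lysate under both protocols with two stacked membranes, then staining the gels with Coomassie. Monomer or small markers on the second membrane demonstrate blow-through. Small proteins remaining in the gel would instead indicate incomplete transfer, which is much less likely overnight.

3. If the transfer must run overnight, use the 0.2 µm membrane and SDS-free buffer at about 20 V in the cold.

4. Check that the dimer still transfers fully, or the bias will simply reverse. If it lags, use a gradient gel or extend the transfer in 15 minute steps.

5. If the monomer remains weak despite good retention of markers, air-dry the membrane before blocking to reduce losses during washing, rewetting PVDF afterward.

Ratios from the affected blots should be discarded, since the loss cannot be reliably corrected. Rerun those lysates once a twofold dilution series of an archived sample shows both bands in the linear range and reproduces its earlier ratio.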